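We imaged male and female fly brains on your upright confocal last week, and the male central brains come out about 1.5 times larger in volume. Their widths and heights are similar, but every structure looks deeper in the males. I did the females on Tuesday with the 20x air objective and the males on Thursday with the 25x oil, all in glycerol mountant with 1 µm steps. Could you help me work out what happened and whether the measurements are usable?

This is almost certainly refractive index mismatch, and the volumes are probably recoverable. An air objective focusing into glycerol moves the focus further than the stage, so your females look too shallow.

1. Check that the software hasn't already corrected for this.
2. Multiply the z spacing by the mountant index divided by the immersion index. For mountant at 1.47, that gives about 1.47 µm for females and 0.97 µm for males, matching your 1.5-fold difference.
3. Recalculate volumes from the rescaled stacks.
4. Confirm by imaging a few of the same brains with both objectives.

Widths and heights are fine already. The correction is approximate and doesn't remove blur, so for small sex differences or intensity comparisons, reimage the females with the 25x oil, alongside a few males as controls.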